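Why give a bacterium spare copies of an antibiotic's target gene? The aim is to cover for mutations in that gene, so that rarer routes to resistance show up. With a drug that activates a Bacillus protease, this can fail, because faulty subunits still join good ones and spoil the whole complex.

Now take the human enzyme DTX2. Put point mutations in its recognition domains, and it handles its substrate poorly. Remove the domains cleanly, and it works. Possibly the mutated domains misfold and hamper their neighbours. In both cases, a broken part does something that a missing part cannot.

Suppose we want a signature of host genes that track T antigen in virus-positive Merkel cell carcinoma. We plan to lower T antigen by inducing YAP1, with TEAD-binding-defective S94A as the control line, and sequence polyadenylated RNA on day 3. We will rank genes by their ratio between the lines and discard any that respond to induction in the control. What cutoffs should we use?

Before choosing numbers, look at what that control contains. S94A is our faulty subunit or damaged domain, unable to do one job but still able to touch other proteins. We don't know that it traps or obstructs anything. We do know, chiefly from one cell line, that it can raise T antigen while wild type lowers it.

So a gene that faithfully follows T antigen may move both ways. Our ranking would inflate its repression, and our filter could then throw it out.

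Since the mutant isn't inert, we need induced GFP in the same vector as the baseline, with uninduced cultures of every line. Compare each construct with GFP separately. Now choose your cutoffs, say twofold and adjusted P ≤ 0.05. Remove a wild-type hit only if S94A moves it in the same direction, and keep those that it moves the opposite way.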